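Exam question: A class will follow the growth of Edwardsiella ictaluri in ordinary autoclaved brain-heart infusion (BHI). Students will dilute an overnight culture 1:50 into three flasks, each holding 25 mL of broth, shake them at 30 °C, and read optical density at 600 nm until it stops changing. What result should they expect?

Model answer: Diluting cells into fresh medium raises the question of whether they need company to grow. If a population protects itself by destroying an inhibitor, cells left on their own may never get started. This probably explains why E. ictaluri can grow in patches on plain BHI agar, with peroxide as the inhibitor. Bovine liver catalase at 100 U/mL restores separate colonies, and belongs in counting plates and in the reference for any selective agar.

That difficulty, however, concerns isolated cells on a plate. These students are transferring a large population into BHI broth, where the organism grows well, and no measurement requires a colony to form. They should use the broth as planned, blank against sterile medium, and expect a possible lag, an exponential rise and a plateau, with similar curves in all three flasks.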